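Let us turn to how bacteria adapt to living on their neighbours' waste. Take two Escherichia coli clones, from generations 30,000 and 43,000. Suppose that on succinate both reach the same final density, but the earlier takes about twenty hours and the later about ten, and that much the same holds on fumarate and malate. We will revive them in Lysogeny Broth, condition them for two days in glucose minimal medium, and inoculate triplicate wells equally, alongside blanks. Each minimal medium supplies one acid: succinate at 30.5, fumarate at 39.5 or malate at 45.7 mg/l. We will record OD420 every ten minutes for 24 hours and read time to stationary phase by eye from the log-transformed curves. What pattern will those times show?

Because we condition both clones alike and inoculate them equally, and because they reach the same final density, the time to stationary phase will reflect how quickly each starts growing on the acid and how fast it then divides. On a log-transformed curve, we will see a rise that bends into a plateau as the acid runs out.

We might wonder whether locating that bend by eye is too subjective. With readings every ten minutes, two observers might disagree by roughly half an hour, or perhaps an hour or two on a shallow, noisy curve. The gap between the clones is about ten hours, so such disagreement could neither erase nor reverse it. Both plateaus also fall within our 24-hour run, and the triplicates will show us the scatter.

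We will therefore see the same pattern on succinate, fumarate and malate: the 43,000-generation clone will reach stationary phase in about ten hours, roughly half the twenty needed by the 30,000-generation clone, as expected of a lineage better adapted to its neighbours' waste.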